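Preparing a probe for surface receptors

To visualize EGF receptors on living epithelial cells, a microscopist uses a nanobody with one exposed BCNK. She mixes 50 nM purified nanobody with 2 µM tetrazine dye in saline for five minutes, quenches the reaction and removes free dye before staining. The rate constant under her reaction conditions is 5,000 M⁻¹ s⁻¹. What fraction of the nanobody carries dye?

The standard calculation applies. With dye in 40-fold excess, the fraction is 1 − exp(−k[dye]t) = 1 − exp(−3), or about 95%.

This equation can fail when BCNK reacts on a live cell's surface, where labeling may slow sharply at around one fifth of sites. Reports of that effect vary, so such experiments should be checked against a reference of calibrated brightness. Here the chemistry was finished in saline before the probe touched a cell. She can accept the calculated yield and proceed with staining.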